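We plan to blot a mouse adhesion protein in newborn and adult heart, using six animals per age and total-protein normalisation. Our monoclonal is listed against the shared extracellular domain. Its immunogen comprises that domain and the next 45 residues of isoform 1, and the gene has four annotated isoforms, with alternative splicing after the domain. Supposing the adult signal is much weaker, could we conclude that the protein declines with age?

Best answer: People will worry that housekeeping proteins change with age, but your total-protein normalisation avoids relying on them.

I'd focus on using one recognition site to follow a target whose form may vary between samples. When an unrecognised version takes over, it looks as though the target has gone. In hybrid fruit flies, a standard antibody sees only one parental species' version of the germ cell marker Vasa, so young germ cells displaying the other version appear to be missing.

Your immunogen reaches into variable sequence. If the epitope lies there, an adult splicing switch could imitate a decline. That is only a suspicion, but for now you could claim just a loss of immunoreactivity.

Translate all four isoforms, merge identical proteins, and align the rest against the entire immunogen. Different names can conceal identical proteins or partly shared tails. Expect recognition of those containing the whole immunogen, and treat partial matches as undecided. Express each with a tag and probe with the monoclonal and anti-tag in separate channels. A tag-only band reveals a missed isoform. Claim an overall decline only if it holds with an antibody that detects them all.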